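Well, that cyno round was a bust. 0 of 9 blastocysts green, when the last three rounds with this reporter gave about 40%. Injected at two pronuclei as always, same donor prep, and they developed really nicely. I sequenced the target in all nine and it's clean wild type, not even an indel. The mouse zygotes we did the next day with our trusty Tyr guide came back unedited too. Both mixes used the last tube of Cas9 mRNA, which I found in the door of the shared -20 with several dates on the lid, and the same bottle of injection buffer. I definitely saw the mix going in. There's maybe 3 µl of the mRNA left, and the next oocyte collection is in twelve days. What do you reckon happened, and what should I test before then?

The Cas9 mRNA has almost certainly degraded. No indels means no cutting, and two proven guides failing in two species points to something shared. A repeatedly thawed tube in a freezer door fits well. The runner-up is RNase in the injection buffer, which would ruin your next batch too, so replace both.

1. Order new mRNA and nuclease-free buffer today, plus Cas9 protein as a backup. Get fresh guides too if the stocks were dissolved in that buffer.
2. Run 1 µl of the old mRNA on a Bioanalyzer, TapeStation or denaturing gel, ideally beside the new lot. Expect a band around 4.5 kb. A smear confirms degradation, although an intact band doesn't prove activity. Don't use it for cynos either way.
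3. Incubate intact RNA for an hour or two at 37 °C in the old buffer, the new buffer and clean water, then run all three. Loss only in the old buffer means RNase. Add a tube with your donor prep, since that is going into the next mix.
4. By about day five, inject mouse zygotes with new mRNA, new buffer and the Tyr guide, then sequence 10 to 15 blastocysts. Include a Cas9 protein group so that your fallback is tested in time. Editing at your usual rate is the go-ahead.
5. Check the cyno guide by digesting a target amplicon with Cas9 protein, which only takes an afternoon.

If only the protein works, use RNP for the cyno round, bearing in mind that the knock-in rate may differ. If neither works, try a fresh Tyr guide and check delivery with fluorescent dextran. Find out now when hormone stimulation starts, as you may need to decide on postponing before the mouse results arrive. With fresh reagents, I'd keep the date and the design.

When the new mRNA comes, store it as single-use aliquots at -80 °C and make each mix on the day, on ice.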